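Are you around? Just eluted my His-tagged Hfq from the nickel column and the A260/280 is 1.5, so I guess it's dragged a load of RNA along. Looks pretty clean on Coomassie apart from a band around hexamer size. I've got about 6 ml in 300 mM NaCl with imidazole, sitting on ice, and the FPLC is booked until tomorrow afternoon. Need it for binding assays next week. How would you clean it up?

Yes, that ratio suggests RNA, provided you blanked against elution buffer. The hexamer band is normal, as Hfq often survives SDS. I'd digest and repeat the nickel step by gravity today.

1. Dialyse or desalt into 20 mM Tris pH 8, 150 mM NaCl and 2 mM MgCl2, getting imidazole below 20 mM. Keep the salt at 300 mM and digest longer if it clouds.
2. Add Benzonase at about 50 U/ml for one to two hours at room temperature. Avoid RNase A, since carryover would wreck your binding assays.
3. Rebind to nickel and wash with 20 column volumes containing 1 M NaCl, then elute as before. It will keep overnight at 4 °C.
4. Tomorrow, run Superdex 200 in 20 mM Tris pH 7.5, 300 mM NaCl and 5% glycerol, pooling fractions with an A260/280 of about 0.8 or below.

If the ratio stays high, wash the protein on nickel with 8 M urea and 1 M NaCl, then step the urea down before eluting. Hfq generally tolerates this well, and it removes RNA that is shielded from nuclease.

Quantify by BCA, since residual RNA inflates Hfq's weak A280, and note whether you mean monomer or hexamer. Freeze small aliquots at minus 80 °C, and incubate one with your RNA to check for degradation before next week.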